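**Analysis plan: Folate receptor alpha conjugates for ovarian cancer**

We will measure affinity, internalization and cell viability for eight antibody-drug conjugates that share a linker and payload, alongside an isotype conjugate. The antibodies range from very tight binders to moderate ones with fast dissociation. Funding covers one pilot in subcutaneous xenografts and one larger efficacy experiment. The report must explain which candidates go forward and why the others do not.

**Selection.** Viability will exclude no candidate before the pilot. In liver cancer models, a moderate anti-GPC3 pyrrolobenzodiazepine conjugate kills like isotype in culture but controls tumors better than tighter binders at low doses, and our panel might behave similarly.

**Pilot.** We will compare the top killer, the isotype and a moderate binder that binds specifically and internalizes, preferably one that fails on viability. Drug loading and molar doses will match. Each will be given at a fully active dose and about a third of it, with further reductions to break ties. Follow-up will last seven weeks to capture regrowth.

**Reporting.** Where curves overlap, we can safely write "no selective killing was detected in culture." Calling that candidate ineffective against tumors would go too far. If it wins the pilot, "controlled tumors longer at reduced dose" is justified. "Won by escaping target trapping" would present a likely explanation as a finding.

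**Decision.** If a viability failure beats isotype and equals or outlasts the top killer where that conjugate gives incomplete control, we will use no viability cutoff. Candidates will advance on durable low-dose control and separately assessed tolerability.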